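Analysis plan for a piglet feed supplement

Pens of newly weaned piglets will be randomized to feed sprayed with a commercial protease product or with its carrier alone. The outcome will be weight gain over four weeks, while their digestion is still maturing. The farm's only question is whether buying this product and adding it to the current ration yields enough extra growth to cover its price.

The analysis will compare product with carrier directly. Inactive protein can itself benefit animals, as it does pectinase-null leaf beetle larvae, so attributing a gain to catalysis would call for boiled enzyme and unrelated protein groups. This purchase depends on the product's total effect, whatever produces it, and the two planned groups measure that. With pens as the experimental units, we will estimate the difference in mean gain and its 95% confidence interval, adjusting for starting weight. We will recommend buying if the interval lies above the break-even gain.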